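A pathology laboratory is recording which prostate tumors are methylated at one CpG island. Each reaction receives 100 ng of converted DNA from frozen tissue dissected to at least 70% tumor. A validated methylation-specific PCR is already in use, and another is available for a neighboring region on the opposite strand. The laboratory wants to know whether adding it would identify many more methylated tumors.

Suppose a reaction receives an average of λ amplifiable methylated templates. Under random sampling, it receives none with probability exp(−λ). In scarce urine DNA, λ can be near one, so assays using separate templates miss different patients. Their rates a and b then combine to somewhat below a + b − ab.

Here, 100 ng represents about 30,000 copies, mostly from tumor. Even after heavy losses, exp(−λ) is effectively zero. Because methylation usually spans the island, both assays should identify largely the same tumors. Expect about the better single rate, and proceed with the validated assay.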